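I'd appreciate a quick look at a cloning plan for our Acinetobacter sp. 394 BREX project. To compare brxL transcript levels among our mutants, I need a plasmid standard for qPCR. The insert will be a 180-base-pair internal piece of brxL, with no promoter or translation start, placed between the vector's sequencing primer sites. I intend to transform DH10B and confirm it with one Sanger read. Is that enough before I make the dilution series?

Yes, that is enough. The time to worry about DH10B is when you assemble the complete BREX operon, which can come back inactivated in nearly every clone, sometimes far from the region you sequence. Those constructs are best transformed directly into ER2683 and sequenced in full. Your insert is 180 unexpressed base pairs, so there is no active defence system, and one read leaves none of it unseen.

Amplify the fragment, clone it as you normally would and select DH10B transformants on the vector's antibiotic. Miniprep two or three colonies and read each from a vector primer far enough away that the whole insert falls in good-quality sequence. Check that it matches the reference, especially at the qPCR primer sites.

Then measure the DNA concentration of a correct preparation, convert it to copy number using the length of vector plus insert, and prepare your tenfold dilutions. Go ahead with DH10B and the single read, and keep the stock in that strain.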